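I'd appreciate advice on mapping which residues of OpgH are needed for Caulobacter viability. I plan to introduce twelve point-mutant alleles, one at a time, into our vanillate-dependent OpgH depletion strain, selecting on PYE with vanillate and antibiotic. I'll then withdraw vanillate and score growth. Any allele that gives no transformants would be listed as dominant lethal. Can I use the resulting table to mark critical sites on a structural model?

Selecting on PYE and scoring missing strains as lethal could put false sites on your model. Strains with engineered OpgH expression can fail to be recovered in PYE yet be obtainable in M2G minimal medium, even when they grow in PYE afterward. How often this happens, and why, is unknown, so an empty PYE plate cannot be attributed to a residue.

Build the whole panel in M2G at 30°C with antibiotic and 0.5 mM vanillate, including wild-type opgH and empty-vector controls. Give the colonies extra time and verify each allele. Then compare the finished strains with and without vanillate under one common condition. Liquid PYE is fine for that stage. Check that noncomplementing proteins are actually made.

For any missing allele, divide its transformation and the empty-vector control between both media with equal inducer and selection, and genotype about 24 colonies per medium. If only the control is recovered, test complementation and allele toxicity directly. If neither is, repair the transformation procedure.

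Map phenotypes from verified strains, and leave unrecovered alleles unassigned until you have tested them.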